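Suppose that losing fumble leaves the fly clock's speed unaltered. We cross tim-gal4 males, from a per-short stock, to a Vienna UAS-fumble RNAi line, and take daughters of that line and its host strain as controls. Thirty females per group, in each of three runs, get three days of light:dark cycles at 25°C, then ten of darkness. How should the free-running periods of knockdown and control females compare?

We first need to follow the chromosomes. The period gene is on the X, and every daughter receives her father's X. Our knockdown females therefore inherit per-short from the driver males and a normal copy from their RNAi mothers. The controls, bred from the RNAi line and its host strain, have no parent from the driver stock and carry two normal copies.

This matters because per-short is semidominant. Homozygotes run at about 19 hours and heterozygotes at roughly 21 to 22, against nearly 24 for wild-type flies. Three days of entrainment will not erase that difference, and ten days of darkness with thirty flies per group will resolve it easily.

We might also wonder about off-target silencing or general genetic background. An off-target effect would need to hit a gene that sets clock speed, which we have no particular reason to expect, and ordinary background differences usually shift period by only a few tenths of an hour. Both groups also share the RNAi line's background in part. The per allele is the difference large enough to decide the result.

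To isolate fumble, we should cross the same driver males to host-strain females, giving per-short heterozygous controls that should match the knockdown. With the crosses as planned, however, we expect knockdown females to run at roughly 21.5 hours and controls at about 24, a shortening of two hours or so that owes nothing to fumble.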